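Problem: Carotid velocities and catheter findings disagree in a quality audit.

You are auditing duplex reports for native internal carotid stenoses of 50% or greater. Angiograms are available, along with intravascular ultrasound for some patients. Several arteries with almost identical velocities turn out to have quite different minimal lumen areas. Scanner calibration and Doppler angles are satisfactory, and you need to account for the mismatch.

Add total lesion length to every record. Beyond about 7 mm, a longer stenosis tends to give a faster jet at the same area, although resistance arguments predict the reverse. Reading velocity alone therefore overcalls long lesions.

1. Measure the whole narrowing, L, in mm, in diastole, on the angiographic view where it is longest. Avoid intravascular lengths, because the probe slides with each heartbeat. Duplex length is unvalidated and needs an agreement check between observers.

2. Retrieve the highest peak-systolic (PSV) and end-diastolic (EDV) velocities in m/s.

3. Compute area in mm² twice, as A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). A PSV of 3.0 implies about 2.8 mm² at 9 mm long, but 5.7 mm² at 18 mm.

4. Remeasure if the two answers differ markedly. The equations need PSV above 2.02 and EDV above 0.63, respectively, and are unstable near those values. Expect to lose a quarter or more of lesions. Discard areas larger than the normal distal lumen.

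5. Mark lesions under about 7 mm, where length is unlikely to explain a mismatch.

6. Verify the explanation locally, since findings differ among laboratories. Refit velocity against L/A and retest the cutoff, using areas from intravascular ultrasound or angiographic densitometry. Assuming a circle from angiographic diameter can roughly halve the area. In patients withheld from fitting, confirm that the model outperforms velocity alone and leaves no error trend with length.

Individual areas remain rough, because the fit leaves most velocity variation unexplained and inversion can magnify differences. The approach is not established with stents, near-occlusion, heavy calcification, opposite-side stenosis of at least 50%, or other arteries. Never base treatment on it alone.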